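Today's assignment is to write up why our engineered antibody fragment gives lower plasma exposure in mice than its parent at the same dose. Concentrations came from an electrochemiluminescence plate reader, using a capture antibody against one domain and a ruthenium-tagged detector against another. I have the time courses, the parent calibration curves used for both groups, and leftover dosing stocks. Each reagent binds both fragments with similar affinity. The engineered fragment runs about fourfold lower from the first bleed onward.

Both groups were read against the parent, and that catches my eye, especially with a gap that never changes over time. A constant assay bias would look just like this. The affinity data don't settle it, because the detector meets a fragment that is already held by another antibody. Capture could alter the other domain, although that is only a possible mechanism. Diluting the plasma further would simply carry the same bias along.

The dosing stocks give me matched standards. I'll verify their concentrations by A280, titrate both in blank mouse plasma on one plate, and compare four-parameter logistic fits for parallelism. Then I need r, the engineered fragment's apparent concentration on the parent curve divided by its known concentration.

I'll reassay each group against the fragment it received and check spiked plasma at about five levels on several days. Dividing the existing values by r is legitimate only if r is the same at every dilution. I'll recalculate exposure afterwards, and discuss distribution or clearance only for whatever difference remains.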